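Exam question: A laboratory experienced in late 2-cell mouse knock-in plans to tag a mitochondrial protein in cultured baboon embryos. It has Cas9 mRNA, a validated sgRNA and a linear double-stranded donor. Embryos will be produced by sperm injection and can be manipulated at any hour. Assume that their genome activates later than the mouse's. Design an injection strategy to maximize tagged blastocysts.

Model answer: The task invites us to translate a best treatment time from a familiar species to an unfamiliar one. Whether we translate by appearance or by a molecular milestone, we assume that the properties responsible for success travel with that marker, and they may not.

Matching cell number suggests injecting baboons at two cells, while matching genome activation suggests four or later. Either could miss the most receptive stage and waste embryos.

Both translations fail in the related cynomolgus macaque, where zygotes lead, 2-cell embryos trail well behind and 4-cell embryos come last. This is an unexplained observation with modest support, so it supplies a starting choice for baboons that still needs testing.

I would inject 1–3 pl into two-pronuclear zygotes, using 100 ng/µl each of Cas9 mRNA and donor and 50 ng/µl sgRNA. A later stage would have to outperform sibling zygotes before I adopted it. I would pursue further improvement by temporarily depleting POLQ, whose repair pathway competes with accurate insertion. That means adding 100 ng/µl CasRx mRNA and three or four baboon-matched guides at 50 ng/µl each, assessed against control guides in at least three divided collections.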